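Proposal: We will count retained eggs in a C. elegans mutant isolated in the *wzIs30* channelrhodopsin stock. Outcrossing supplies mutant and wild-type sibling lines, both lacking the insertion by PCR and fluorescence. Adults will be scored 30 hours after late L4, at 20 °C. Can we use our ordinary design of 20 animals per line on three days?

Review: Eggs accumulate with age, but staging from late L4 takes care of that.

The less obvious issue is descent from an engineered stock, whose own quirks can pass for results. A protein made in bacteria, for instance, can carry phosphate, probably from its host, that is later credited to an added enzyme. Homozygous *wzIs30* disrupts development of the egg-laying HSN neurons in some worms, possibly more often in a mutant than in its control. Light-activation experiments therefore call for heterozygotes, from transgenic fathers and nontransgenic mothers, with HSNs inspected in each genotype.

That damage requires the transgene, however, and your lines have lost it. Keep the three-day design, score both lines together each day, and compare counts with day as a blocking factor.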